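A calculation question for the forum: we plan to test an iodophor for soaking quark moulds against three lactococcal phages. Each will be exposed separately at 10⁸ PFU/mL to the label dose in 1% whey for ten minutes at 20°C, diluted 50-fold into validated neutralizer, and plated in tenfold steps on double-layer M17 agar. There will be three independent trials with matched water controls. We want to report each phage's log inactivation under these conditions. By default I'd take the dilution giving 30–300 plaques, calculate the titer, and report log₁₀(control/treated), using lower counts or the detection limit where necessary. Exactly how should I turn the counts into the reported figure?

The calculation holds if plaques are proportional to the infective phage remaining at ten minutes. Continued iodine action would exaggerate the kill, but 50-fold dilution into validated neutralizer deals with that. The iodophor's acid and surfactant, or the neutralizer itself, could impair the lawn or phage adsorption, but these are diluted further in the overlay, and recovery is what neutralizer validation establishes. Whey consumes iodine, but that is part of the stated test condition. Matched water controls account for handling losses.

Damaged phages might also rescue one another by coinfection. Assuming 0.1 mL is plated, the most concentrated plate receives 2 × 10⁵ particles among roughly 10⁸ cells, so only a small fraction share a host. Rescue would further require both to inject and complement each other despite iodine damage to their proteins, making it an unlikely source of serious bias.

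For each phage and trial, the titer is the mean plaque count multiplied by 50 and by the further dilution factor, divided by the volume plated. As an illustration, 200 control plaques from 0.1 mL at a further thousandfold dilution give 1.0 × 10⁸ PFU/mL. Sixty treated plaques from undiluted neutralized sample give 3.0 × 10⁴ PFU/mL. The reduction is log₁₀(10⁸/30,000), or 3.52.

When even the most concentrated plate has fewer than 30 plaques, the actual count is used and marked as less precise. With no plaques, one plaque in the total volume examined sets the detection limit. For a single 0.1 mL plate, this is 500 PFU/mL, giving a reduction of more than 5.3 logs against that control.

No appreciable risk of bias remains to warrant a correction, so the default calculation should be used as proposed. Report each phage's three paired log reductions with their mean and standard deviation, giving a lower bound instead if any trial falls below detection.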